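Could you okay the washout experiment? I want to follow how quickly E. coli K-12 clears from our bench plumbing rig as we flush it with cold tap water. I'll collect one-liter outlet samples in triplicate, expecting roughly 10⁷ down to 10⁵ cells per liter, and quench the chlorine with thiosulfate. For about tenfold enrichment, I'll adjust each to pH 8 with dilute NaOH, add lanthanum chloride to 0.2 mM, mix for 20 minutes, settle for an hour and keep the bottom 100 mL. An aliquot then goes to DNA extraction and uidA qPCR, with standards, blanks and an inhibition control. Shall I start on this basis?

At the low end, 10⁵ cells per liter becomes 1,000 per milliliter after perfect tenfold enrichment. Extracting one milliliter and amplifying a twentieth of the eluate would give about 50 uidA copies per reaction. That is workable, but leaves little room for losses.

Residual chlorine is dealt with by the thiosulfate, and the blanks cover uidA contamination from reagents. Counting dead cells is acceptable because the question concerns physical clearance. So the curve depends mainly on whether recovery stays high and constant.

What makes flocculation work? Cells are carried down by a precipitate that grows large enough to settle. That comes readily in water with suspended particles and enough carbonate or phosphate to precipitate lanthanum. Cold tap water has few particles, its alkalinity depends on the supply, and even 10⁷ cells per liter contribute almost no solids. Flocs may form, but an hour of settling may leave many suspended. Early samples could also carry residual medium or rig debris that later samples lack, so recovery could fall during flushing and mimic faster clearance.

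And what happens to the lanthanum that does settle? It is harmless to a measurement only if it stays clear of the thing measured. Here the cells are lysed in concentrated floc, and lanthanum binds strongly to DNA phosphate groups. Released DNA could be discarded with the solids unless the extraction dissolves and chelates them adequately.

Would the controls reveal either loss? Standards and an inhibition control test amplification, so both could look perfect after most of the target had disappeared upstream. Triplicates would share the bias.

These are risks, and recovery experiments could show them to be small. But that work is unnecessary when a liter of tap water passes easily through a membrane, which retains E. coli regardless of settling and puts the whole sample into the extraction.

I would replace the lanthanum step before starting. Filter each quenched liter through a 0.2 µm membrane, extract DNA directly from it, and keep the sampling and qPCR as planned.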